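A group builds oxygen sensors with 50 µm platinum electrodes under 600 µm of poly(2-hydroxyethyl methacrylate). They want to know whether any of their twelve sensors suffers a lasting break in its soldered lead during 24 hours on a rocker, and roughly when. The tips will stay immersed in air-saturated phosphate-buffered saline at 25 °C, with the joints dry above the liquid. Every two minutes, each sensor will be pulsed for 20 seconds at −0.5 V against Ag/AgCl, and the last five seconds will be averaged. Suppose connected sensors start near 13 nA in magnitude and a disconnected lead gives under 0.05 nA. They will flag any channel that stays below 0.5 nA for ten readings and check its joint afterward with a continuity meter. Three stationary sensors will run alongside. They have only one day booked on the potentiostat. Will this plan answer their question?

The gap between a working sensor and a broken lead is very wide. A connected sensor must lose more than 96% of its 13 nA to cross the threshold, while an open lead sits at least tenfold below it. A misleading result therefore requires something that nearly abolishes a real current, or sustains one through a broken joint.

Rocking changes oxygen transport in the liquid, so the moving sensors might read differently from the stationary ones. However, most of the oxygen gradient around so small an electrode lies within the thick hydrogel, and any stirring effect would tend to raise the current. Platinum fouling, gel swelling and reference drift could shift the signal over a day, but a 26-fold fall is implausible in clean buffer at constant temperature. The immersed tips cannot dry out, and nanoampere currents cannot exhaust an air-saturated bath.

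Could a real break be hidden? Saline bridging a cracked joint might carry enough current, but these joints stay dry above the liquid. A crack that opens and closes with the rocking could also escape the rule, but the question concerns lasting breaks. Failure of a shared reference or of the instrument would affect several channels together, and the continuity check would separate that, or a loose clip, from a failed joint.

The timing is adequate as well. Ten consecutive low readings take about twenty minutes, which excludes momentary glitches, and the first of them dates the break to within about two minutes. A break in the final twenty minutes could not complete the sequence, although it would still be visible at the end of the record.

None of these possibilities is likely to blur the distinction the group needs, and extra calibration would spend their only instrument day on accuracy that the question does not require. The plan is very likely to show whether any of the twelve leads breaks for good during the run, and roughly when. It should go ahead as written.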